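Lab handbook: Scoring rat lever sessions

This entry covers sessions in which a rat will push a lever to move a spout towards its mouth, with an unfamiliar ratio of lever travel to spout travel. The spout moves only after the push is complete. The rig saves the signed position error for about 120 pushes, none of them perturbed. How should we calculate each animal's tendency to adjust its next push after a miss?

In people learning a cursor gain, adaptation rates are lower early than late. Treat this as a risk in rats.

1. Plot errors in order. A same-signed, decaying run lowers the rate in any system, so a whole-session fit could partly reflect how badly an animal started.
2. Calculate a robust mean and its 95% confidence interval for the last 10 pushes. Add earlier pushes singly, back to the first, and keep the window with the narrowest interval. This aims to isolate settled performance.
3. Within that window, fit e[t+1] − e[t] = b0 + b1·e[t] by robust regression, where e is signed error. The rate is −b1.
4. Compare it with rates from all pushes and a fixed late block, because the window's advantage rests on simulation.
5. Refit repeated shuffles of the late errors. Independent noise gives rates near one, so a value within the shuffled range is no evidence of correction.
6. If late estimates disagree or errors keep drifting, first try collecting more pushes. Otherwise, report the window's rate.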